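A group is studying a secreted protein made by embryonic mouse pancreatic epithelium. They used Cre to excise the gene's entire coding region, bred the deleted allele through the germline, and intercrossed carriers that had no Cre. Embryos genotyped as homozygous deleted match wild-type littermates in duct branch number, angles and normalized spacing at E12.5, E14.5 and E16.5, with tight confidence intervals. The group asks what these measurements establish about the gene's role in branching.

The interpretation follows from how many cells can still make the protein.

1. In a conditional mutant, each cell begins with two working alleles, and Cre must remove both. Let a, b and c be the fractions of cells that have lost two, one and zero copies. They sum to 1, and the deleted allele fraction is p = a + b/2.

2. Since b cannot be negative, a is at most p. Since b cannot exceed 1 − a, a is at least 2p − 1. The null fraction therefore lies between max(0, 2p − 1) and p.

3. When p falls short of 1, the remaining cells may secrete enough to keep the organ normal. This is how an established early driver can overlook a defect that a later driver exposes. Such experiments call for measuring loss in the target cells, ideally trying a second driver, and limiting any interim claim to the genotype tested. Laboratories differ on how much this matters, so check how your own animals acquired their deletion.

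4. These embryos inherited a deleted allele from each parent. Nothing depended on Cre acting in their pancreatic cells. Thus p = 1 from fertilization, both bounds equal 1, and no embryonic cell has a working copy. With the whole coding region removed, no truncated protein can remain either.

5. The ordinary comparison with littermates is therefore the right one. Report the difference and confidence interval for each trait at each stage. Neither another driver nor a recombination assay on sorted cells is needed.

The group can conclude that the embryo's gene is dispensable for pancreatic branch number, angles and spacing from E12.5 to E16.5. That claim does not extend to adult function or unmeasured traits. A paralog might compensate, and a combined deletion could test this, but the present conclusion stands without it.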